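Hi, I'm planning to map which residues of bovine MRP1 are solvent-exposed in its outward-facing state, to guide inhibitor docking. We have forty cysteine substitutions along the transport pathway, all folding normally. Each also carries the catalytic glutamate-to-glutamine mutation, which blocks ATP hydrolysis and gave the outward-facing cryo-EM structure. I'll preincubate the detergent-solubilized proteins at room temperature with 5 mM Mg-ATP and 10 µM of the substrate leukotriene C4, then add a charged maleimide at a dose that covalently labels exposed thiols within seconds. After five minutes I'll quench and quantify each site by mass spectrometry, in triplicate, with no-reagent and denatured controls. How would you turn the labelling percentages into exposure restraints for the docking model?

Before converting percentages, ask what would make a site label heavily even if it were buried in the outward-facing state. Misfolding could, but you have checked folding. ATP depletion is implausible at 5 mM with this mutant. The harder alternative is that the protein sometimes visits the inward-facing state and gets labelled there.

The cryo-EM structure shows that the outward-facing state is well populated, but says little about how long each molecule stays in it. From general knowledge of ABC transporters, the glutamate-to-glutamine mutation greatly slows hydrolysis without making closure permanent. Residual turnover or ATP dissociation can reopen the protein, and leukotriene C4 binds preferentially to the inward-facing form.

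Your reagent records those visits irreversibly. Suppose an exposed thiol reacts with a two-second time constant and a site is open only 2% of the time. Over 300 seconds it accumulates six seconds of exposure, giving up to 95% labelling if exchange is frequent. A permanently exposed site gives 100%. Neither the no-reagent nor the denatured control distinguishes them, and residues along the transport pathway are exactly those likely to alternate. I don't know your reopening rate, but I think the risk of mapping both states together is high.

I would therefore not turn the five-minute percentages into restraints. Replace that endpoint with a rapidly quenched time course beginning at a second or two, lowering the maleimide concentration if the fastest sites are already saturated. Fit an initial rate for each site and normalise it to the denatured rate. A site exposed 2% of the time should then label roughly fifty times more slowly than an equally reactive, continuously exposed one.

Measure the same rates without ATP, where the inward-facing state dominates. Labelling that comes from occasional reopening should speed up sharply, whereas exposure specific to the outward-facing state should fall.

Give soft exposure restraints only to sites where most of the population labels rapidly with ATP. Leave slow sites unrestrained, since detergent, bound substrate or local charge can suppress labelling as readily as burial does.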